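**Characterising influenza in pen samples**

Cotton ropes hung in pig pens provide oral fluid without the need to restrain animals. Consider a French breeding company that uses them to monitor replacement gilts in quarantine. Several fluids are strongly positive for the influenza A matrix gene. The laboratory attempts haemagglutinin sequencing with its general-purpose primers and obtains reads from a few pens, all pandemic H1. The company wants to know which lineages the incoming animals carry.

Reporting pandemic H1 alone could overlook lineages that never amplified. Universal primers validated chiefly in birds may miss most swine positives, however abundant the RNA, probably because they bind poorly. Rather than adding degeneracy, design a separate pair from current regional alignments of each lineage: pandemic, avian-like and human-like H1, plus H3. Each should cover 180–230 bases across the cleavage site. Combine them at 0.2 µM per primer, repeat the RT-PCR and sequence the products. Recovery from oral fluid is uncertain, so first try known positives of every lineage in that material.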